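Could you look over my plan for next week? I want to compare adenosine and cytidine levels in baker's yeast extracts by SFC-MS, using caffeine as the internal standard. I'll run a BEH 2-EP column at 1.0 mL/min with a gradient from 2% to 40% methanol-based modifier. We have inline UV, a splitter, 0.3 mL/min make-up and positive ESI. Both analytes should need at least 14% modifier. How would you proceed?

I'd keep your gradient as written.

The column was the first thing I looked at. On Torus Diol or 2-PIC, with the rest of your settings, a 2% start leaves caffeine with about 15% area RSD even though retention is steady and make-up is running. On those columns I would suggest starting near 10% for analytes like yours, admittedly on anecdotal grounds. You are using BEH 2-EP, where the ordinary 2% start gives precise caffeine areas, so that reason for changing doesn't apply.

The plan is therefore the routine one.

1. Run an unspiked yeast extract to confirm that nothing interferes with caffeine.
2. Add the same amount of caffeine to every calibrator and sample, using a matching diluent.
3. Do your normal suitability injections, including the standard's area precision in a spiked extract, and assess recovery and matrix effects.
4. Calibrate with analyte-to-caffeine area ratios, and run the samples in random order with pooled controls between them.

Go ahead on BEH 2-EP, starting at 2%.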